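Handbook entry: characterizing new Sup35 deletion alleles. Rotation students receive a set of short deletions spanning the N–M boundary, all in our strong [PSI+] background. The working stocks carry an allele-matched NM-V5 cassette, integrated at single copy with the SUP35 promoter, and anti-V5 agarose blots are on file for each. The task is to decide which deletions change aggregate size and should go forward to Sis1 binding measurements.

1. Before discarding any allele, compare it with wild type by SDD-AGE in cassette-free strains at matched Sup35 levels, using anti-Sup35. This comparison decides, because even a matched, single-copy, native-promoter NM fragment can abolish a real shift. Evidence for this is narrow, and some mutants are unaffected, so check each allele.

2. For capture, tag matching full-length Sup35 between M and C. Run it beside the untagged pair, since it is trustworthy only if the shift's direction and approximate size survive.

3. Label archived negatives "no detectable difference with NM-V5 present," because they leave the deletion's own effect unsettled.

4. Calculate binding as co-captured Sis1 / [captured Sup35 × (1 − s)] to discount soluble protein. Here s is the signal entering SDS-PAGE after heating in SDS at 53°C divided by that after 100°C.

5. For marginal or absent shifts, give cassette-free cells 3 mM guanidine hydrochloride for about 12 hours without curing them, wash, and count recovering seeds. Given unchanged conversion, slower recovery, larger aggregates and more soluble protein indicate impaired fragmentation.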